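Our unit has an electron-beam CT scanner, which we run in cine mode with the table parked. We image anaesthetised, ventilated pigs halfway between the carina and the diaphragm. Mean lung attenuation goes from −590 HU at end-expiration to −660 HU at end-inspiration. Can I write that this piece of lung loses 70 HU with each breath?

**Best answer:** Call it a fixed-plane fall that is probably conservative. Pig lung there gets denser towards the hila, by roughly 3 HU/mm. Inspiration pushes that denser tissue caudally into your plane, hiding part of the fall.

Estimate tissue change as observed change − g × d. Get the cranial gradient g from three simultaneous adjacent slices at inspiration during ventilation, and caudal displacement d by registering expiratory to inspiratory volumes. With 3 HU/mm and 3 mm, −70 becomes −79 HU.

Results vary between labs and the correction is unvalidated, so check it against tissue tracked in those volumes.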